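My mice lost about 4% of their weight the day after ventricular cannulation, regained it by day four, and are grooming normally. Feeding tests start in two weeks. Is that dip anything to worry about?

No, a 4% dip that resolves by day four is normal after cannulation. Anesthesia and surgery briefly reduce eating and drinking, and regained weight with normal grooming indicates a good recovery. Two more weeks is ample before feeding tests.

Keep up your routine checks. Renewed weight loss, hunching, discharge or a loose headcap would be reasons to call the vet.

Meanwhile, handle the mice daily during the final week, accustom them to the test cages and food, and do two or three mock injections at the planned test time. That keeps handling stress from suppressing intake on the first real test.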